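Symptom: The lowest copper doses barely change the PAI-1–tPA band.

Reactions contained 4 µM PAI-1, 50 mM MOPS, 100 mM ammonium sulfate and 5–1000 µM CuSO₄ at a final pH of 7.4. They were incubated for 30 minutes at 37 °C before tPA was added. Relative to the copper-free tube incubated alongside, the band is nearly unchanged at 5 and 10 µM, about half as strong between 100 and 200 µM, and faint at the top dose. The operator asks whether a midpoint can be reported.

Yes, read the curve as usual. A weak copper response can be misleading when PAI-1 is challenged in its stabilising storage buffer, because 250 mM ammonium sulfate pushes the midpoint above 1000 µM. These reactions contained 100 mM, so that problem does not apply. At this salt concentration, a midpoint around 150 µM is expected, with little loss at the lowest doses. Plot the background-subtracted, control-normalised intensities against log copper and interpolate at 0.5. Report the value with its buffer, temperature and incubation time. No buffer change is needed.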